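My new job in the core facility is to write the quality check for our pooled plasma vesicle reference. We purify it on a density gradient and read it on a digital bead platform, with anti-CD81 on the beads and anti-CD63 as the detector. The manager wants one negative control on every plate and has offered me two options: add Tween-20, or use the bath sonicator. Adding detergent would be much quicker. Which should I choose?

Sonication is my leading candidate, but I should spend a few wells before committing. The quick option assumes that Tween-20 makes vesicle signal vanish, when it can actually increase it, approaching threefold at 15%. Our users could see a bright negative control and decide that a sound reference was all nonspecific binding.

The beads only require something with accessible CD81 and CD63. Perhaps detergent leaves fragments with both, or perhaps it makes existing particles easier to detect. I don't know which, so I can't argue that adding more will solve it. Twenty minutes of sonication, meanwhile, can leave little above background. Both behaviors are known from sparse data on a single commercial plasma standard, and our pool may differ.

First, I'll thaw one lot and make six equal portions. One stays untreated, three get Tween-20 to 1%, 5% and 15%, and two go in the bath for 5 or 20 minutes. I'll keep the bath cold and treat those times as starting values.

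Next, I'll prepare blanks and calibrators to match each portion's detergent level. I'll run equal inputs in replicate and subtract the appropriate blank before comparing anything with the untreated portion. A treatment is out if its corrected signal persists or goes up.

Then I'll take every portion that reads near blank and measure each antigen by itself. This matters because sonication might separate the markers onto tiny fragments, or might merely wreck the antibody binding sites. I need both antigens to survive.

If I lose an antigen, or nothing clears the signal, my first move will be to adjust the bath settings or test a stronger detergent against the same requirements.

If Tween-20 clears our signal and spares both antigens, I'll take the convenience. Otherwise, I'll write in sonication once it has passed both checks.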